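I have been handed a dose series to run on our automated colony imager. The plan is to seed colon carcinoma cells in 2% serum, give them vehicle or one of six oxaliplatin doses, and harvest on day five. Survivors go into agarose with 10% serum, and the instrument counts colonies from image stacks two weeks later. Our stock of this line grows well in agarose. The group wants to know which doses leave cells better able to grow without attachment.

I should add untreated cells kept in 10% serum for those five days, alongside the 2% vehicle control. Every dose is judged against the same baseline, and a few days in low serum can nearly abolish colony formation even when the gel contains full serum. The imager could count perfectly and still give me a curve that exaggerates the gain.

Evidence for this effect is thin, so I'll pilot untreated cells from both sera first. If they agree, the original layout will do. Otherwise I'll run the doses at both levels, fixing serum from seeding onward, harvesting identically, and embedding equal viable numbers in triplicate.

For each well I need colonies divided by viable cells plated. Then I'll subtract the vehicle efficiency at the same serum level. I must turn off the software's percent-of-control output, since a baseline near zero makes it unstable.

I'll open the full-serum control images first to confirm that the assay worked. A dose that beats only the 2% vehicle may have preserved or restored an existing ability. Increases in both sera would support a broader gain.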